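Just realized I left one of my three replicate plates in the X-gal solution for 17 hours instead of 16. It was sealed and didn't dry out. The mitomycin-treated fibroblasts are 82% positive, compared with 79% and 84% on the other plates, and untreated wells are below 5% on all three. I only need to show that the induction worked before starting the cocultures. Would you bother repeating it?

No, I wouldn't repeat it. An extra hour on an overnight X-gal stain makes little difference, and your 82% sits between the other two plates. Overstaining would show up as blue in the untreated wells, and those are still below 5%. Keep all three replicates, note the 17 hours in your records, and report about 82% positive.

The induction worked, so go ahead with the cocultures. A few things are worth doing as you set them up:

- Wash the fibroblasts well and give them fresh medium before adding the partner cells, so that you aren't carrying over old conditioned medium or any residual mitomycin.
- Match treated and control fibroblasts by cell number at the start of coculture, since the controls will have kept dividing. Keep those controls subconfluent beforehand.
- Use the same interval after mitomycin in every experiment, typically seven to ten days, because the secretory phenotype takes time to develop.
- Run a well of treated fibroblasts alone alongside. A flat cell count will confirm that they stayed arrested throughout.

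If you still need pictures of the stained plates, rinse them in PBS and store them under 70% glycerol at 4°C.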